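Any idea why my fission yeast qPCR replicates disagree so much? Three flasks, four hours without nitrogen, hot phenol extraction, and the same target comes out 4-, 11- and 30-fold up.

My first bet is that the flasks differed going into starvation, though normalisation could also do it. Your range is only about three cycles, and the raw Cts should show where it arises.

- If the unstarved target Cts vary, the baseline is the problem. Dense precultures can begin inducing starvation genes, and Cts above about 32 make ratios noisy. Keep cells in log phase overnight in EMM and shift them all at OD600 0.3 to 0.5.
- If the starved target Cts vary, suspect nitrogen carryover or timing. Filter, wash three times with warm nitrogen-free EMM, and stagger the flasks. Amino acid supplements also supply nitrogen, so use a prototroph if possible.
- If the reference Ct varies at equal RNA input, check its suitability. Transcripts such as act1 can fall during starvation, so test three candidates and use the geometric mean of the stable ones.
- If both genes shift, suspect phenol carryover or degradation. A tenfold cDNA dilution should add about 3.3 cycles, and noticeably less suggests inhibition. An extra chloroform extraction and ethanol precipitation removes phenol.

First rerun the existing cDNAs on one plate with no-RT controls, looking for technical replicates within 0.3 cycles. If that is clean, repeat with samples at 0, 1, 2, 4 and 6 hours, since four hours may fall on a steep part of the response.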